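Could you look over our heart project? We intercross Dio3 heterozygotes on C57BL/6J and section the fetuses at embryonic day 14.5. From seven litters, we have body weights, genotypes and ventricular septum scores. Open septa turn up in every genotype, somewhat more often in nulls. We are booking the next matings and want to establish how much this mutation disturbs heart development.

Book wild-type × wild-type matings alongside the new intercrosses, using colony mates of matching age and parity. Dio3 clears thyroid hormone in the uterus and placenta, so even your wild-type fetuses may be delayed or malformed, making the nulls look deceptively mild.

Score hearts blind and keep the two wild-type groups apart. Compare nulls with wild-type littermates, then compare those littermates with fetuses of wild-type parents, counting dams as replicates. Together, these differences give the full disturbance. Repeat both crosses near term, because an open septum at day 14.5 may simply close late.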